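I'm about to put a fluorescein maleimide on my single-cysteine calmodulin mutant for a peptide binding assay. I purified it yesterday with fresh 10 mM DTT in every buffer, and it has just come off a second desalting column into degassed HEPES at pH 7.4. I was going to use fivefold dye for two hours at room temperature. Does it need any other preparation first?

Go ahead and add the dye now, as planned. Extra preparation matters when a cysteine variant has been stored without reductant, because it can form a disulfide dimer that TCEP may fail to open. Prolonged labeling then puts dye on lysines. Your protein stayed in fresh 10 mM DTT until moments ago, so it has had no real opportunity to dimerize, and you have removed the DTT that would consume maleimide. Keep the reaction dark, stop at two hours, remove free dye, and check as usual for about one dye per protein.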